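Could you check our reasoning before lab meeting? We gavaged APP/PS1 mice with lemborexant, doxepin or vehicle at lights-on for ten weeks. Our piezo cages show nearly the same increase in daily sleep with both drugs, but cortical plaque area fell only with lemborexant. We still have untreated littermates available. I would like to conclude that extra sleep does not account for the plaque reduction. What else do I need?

You first need to establish that both groups really slept equally. Piezo sensors can mistake a motionless, evenly breathing, awake mouse for a sleeping one, and doxepin may produce much of that state. If so, your plaques could simply be tracking true sleep. Adding mice or subtracting vehicle would leave this error intact.

Implant some littermates for EEG/EMG and record them in the piezo cages. Give all three treatments at your original doses at lights-on, in balanced order with washouts. Score wake, NREM and REM by hour, keeping the light and dark summaries apart.

For every treatment and phase, subtract EEG sleep from piezo sleep to get the bias. A drug's true gain is its piezo gain minus (drug bias − vehicle bias). Evidence on the size of doxepin's bias is limited, so use your own values.

The deciding comparison is lemborexant against doxepin on EEG total and NREM sleep. If the confidence intervals exclude any substantial share of the gain, you can argue that duration alone is insufficient, although depth may differ. Otherwise, report that plaques differed despite similar piezo estimates, leaving duration, architecture and sleep-independent actions open.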